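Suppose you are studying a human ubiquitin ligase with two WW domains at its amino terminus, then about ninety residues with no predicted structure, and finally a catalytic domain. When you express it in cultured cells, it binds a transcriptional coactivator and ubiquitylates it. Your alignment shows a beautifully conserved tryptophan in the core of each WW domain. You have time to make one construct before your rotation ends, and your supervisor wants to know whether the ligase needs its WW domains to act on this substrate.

Spend that construct on a deletion. Remove both WW domains, cut where the second fold ends, and keep all ninety linker residues.

Why leave those tempting tryptophans alone? Replacing them leaves two damaged domains attached, and these may misfold or obstruct an enzyme that would work perfectly well without them. Cutting back to the catalytic domain can fool you in the same direction, since the linker may help bind the substrate.

Now measure two things. Test binding by co-immunoprecipitation, and test modification by pulling down tagged ubiquitin and blotting for the coactivator. Run wild type, empty vector and a catalytically inactive ligase alongside, because the cell's own ligases contribute background.

If your deletion works at comparable expression, the domains are dispensable under those conditions, even if a point mutant later fails. If it doesn't work, try other boundaries and check self-ubiquitylation before claiming a requirement.

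The evidence for this caution is limited, and many point mutants behave well. You can check yours by running it beside the deletion.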